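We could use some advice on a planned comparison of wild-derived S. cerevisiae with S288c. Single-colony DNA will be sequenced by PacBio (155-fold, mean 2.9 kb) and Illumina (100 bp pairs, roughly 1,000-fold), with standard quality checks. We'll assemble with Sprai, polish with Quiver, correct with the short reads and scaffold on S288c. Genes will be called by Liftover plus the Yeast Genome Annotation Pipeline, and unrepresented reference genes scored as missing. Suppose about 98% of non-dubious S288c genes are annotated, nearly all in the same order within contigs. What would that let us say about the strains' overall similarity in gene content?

The unannotated 2% amounts to roughly 120 genes. Some could lie in assembly gaps, but at your coverage, gaps should be largely confined to repeats such as subtelomeres and tandem arrays. More importantly, gaps make the strains look less alike, so recovering those genes could only raise the shared fraction above 98%. That would matter for a claim that a particular gene was lost, but it cannot overturn the overall similarity. You can say that the wild strain carries nearly the whole S288c gene set, about 98% or more, with local gene order largely conserved. Any genes unique to the wild strain would be a separate count.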